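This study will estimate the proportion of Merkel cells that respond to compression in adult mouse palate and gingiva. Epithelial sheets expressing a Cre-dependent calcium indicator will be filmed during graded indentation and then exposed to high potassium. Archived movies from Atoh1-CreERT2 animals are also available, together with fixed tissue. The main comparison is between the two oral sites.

Cell identity will be established before responses are scored. Fluorescence alone is insufficient, because Atoh1-CreERT2 can predominantly label non-Merkel oral epithelium, which is itself responsive to compression.

The primary analysis will use VGLUT3-Cre GCaMP6f animals. For each driver and site, whole mounts will be stained for GFP and the Merkel marker keratin 8 (K8). Specificity will equal the number of cells positive for both divided by the number positive for GFP, with areas used where boundaries are indistinct. Because prior evidence on Atoh1 labeling is limited, archived movies will be eligible if that cross proves specific. Otherwise, responders lacking individual K8 confirmation will be reported separately as labeled epithelial cells.

Each measurement will cover one cell body of about 9–12 µm, and gingival cells must belong to a cluster. Irregular patches and nonrecovering cells will be excluded. Responses will be expressed as (F − F0)/F0, with F0 denoting baseline, from registered, focused, background-subtracted frames. For each mouse, we will report compression responders as a fraction of eligible cells activated by 75 mM KCl.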